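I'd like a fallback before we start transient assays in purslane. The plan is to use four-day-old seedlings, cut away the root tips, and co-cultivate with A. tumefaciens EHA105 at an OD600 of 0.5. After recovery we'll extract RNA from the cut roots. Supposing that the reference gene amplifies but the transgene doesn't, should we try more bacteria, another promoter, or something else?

Both changes assume that the effect develops where you made the incision. But a treatment may promote a response in some other tissue, possibly a more susceptible one, and then a sample from the treated site understates your success. You could spend weeks improving a transformation that already works.

Young ice plant seedlings show how the wound can mislead. Root tip removal helps EHA105 transform them, yet the cotyledons express and the roots don't stain for GUS. Purslane may or may not behave that way.

So look at location next. Repeat the infection unchanged with intron-containing GUS under your promoter, stain whole seedlings, and score each organ. If nothing turns blue, work on delivery or the promoter. If the cotyledons stain, keep the root cut and repeat the RT-PCR on pooled cotyledons, blotted and frozen straight away.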